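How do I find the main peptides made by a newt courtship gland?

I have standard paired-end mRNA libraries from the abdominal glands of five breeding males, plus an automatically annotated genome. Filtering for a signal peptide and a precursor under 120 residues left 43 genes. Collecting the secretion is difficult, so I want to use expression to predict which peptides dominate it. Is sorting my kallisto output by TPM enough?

Rank on coverage of the coding sequence (CDS) instead. With precursors this small, the 3′ untranslated region (UTR) can be most of the transcript, and in some genes it is covered far more deeply than the CDS. Kallisto credits those reads to the whole transcript, which can lift a scarce peptide to the top. Length normalisation won't rescue you, because the coverage is uneven.

1. Align to the genome with a splice-aware tool such as STAR. Compare your 43 CDS annotations with the alignments, since automatic pipelines often misdraw or miss small genes.

2. Count from the precursor's start codon to its stop codon only. Default exon counting includes UTRs. Split multimappers fractionally and merge paralogues you cannot tell apart.

3. Compute depth = aligned bases inside the CDS / CDS length, counting mate overlaps once. Counting whole fragments would favour tiny CDSs. Don't simply rerun kallisto on extracted CDSs, as yours approach the fragment length.

4. For each male, compute CDS-based TPM = 1,000,000 × depth / total of all coding genes' depths. Sort by the five-male average.

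5. Keep your original TPM as a diagnostic, alongside 3′ UTR depth divided by CDS depth. No cutoff is established, so compare with transcripts of similar length in that library. A widespread 3′ excess suggests degraded RNA with poly(A) selection. An isolated one suggests something specific to the gene, or an annotation or mapping mistake.

6. Open every front-runner and big mover in a genome browser, and make sure reads cover the mature peptide. If UTR reads produced the old rank, use the new one.

Nobody knows how common the imbalance is or what causes it, and the fix has not been benchmarked. It also ignores translation, processing and peptide stability, so even one secretion sample for mass spectrometry would be worth collecting.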